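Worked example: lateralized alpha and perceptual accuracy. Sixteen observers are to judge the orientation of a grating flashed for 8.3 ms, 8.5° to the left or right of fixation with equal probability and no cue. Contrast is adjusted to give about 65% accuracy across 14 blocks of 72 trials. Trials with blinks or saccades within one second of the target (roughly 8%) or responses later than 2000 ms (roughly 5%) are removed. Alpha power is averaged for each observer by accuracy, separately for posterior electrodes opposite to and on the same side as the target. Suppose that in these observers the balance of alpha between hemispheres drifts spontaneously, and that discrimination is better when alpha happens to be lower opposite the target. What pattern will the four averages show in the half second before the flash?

Because there is no cue, alpha before the flash cannot depend on where the target will appear. Across all trials, power opposite the target and on the same side should therefore be equal. Sorting by accuracy separates that balanced set: trials where alpha happened to be lower opposite the target go disproportionately into the correct group, leaving the reverse imbalance overrepresented among errors.

The exclusions could disturb this, since slow responses are probably more often errors and eye movements may favour one side. However, losing errors mainly changes the number of trials in an average. To create or reverse the pattern, removal would have to depend strongly on alpha balance relative to the target, and you lose only about 13% of trials. Roughly 880 of 1,008 remain per observer, around 570 correct and 310 incorrect, with left and right targets pooled. A small change in effect size is plausible, but a reversal is not.

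A long wavelet or filter could also smear the lateralized response to the grating backwards in time. That would mainly affect the last 100 to 200 ms, and estimating power from prestimulus samples alone avoids it.

You should see a crossover. On correct trials, alpha will be lower opposite the target than on the same side, and on incorrect trials it will be higher opposite the target. Equivalently, contralateral alpha will be lower before correct responses than before errors, while ipsilateral alpha will show the reverse, provided that the drift is a trade-off between hemispheres. Since the two differences must approximately cancel when weighted by trial count, the gap on errors should be roughly 65/35, or 1.9 times, the gap on correct trials. That asymmetry follows from the trial proportions, with lucky guesses diluting the correct average, and needs no separate mechanism.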